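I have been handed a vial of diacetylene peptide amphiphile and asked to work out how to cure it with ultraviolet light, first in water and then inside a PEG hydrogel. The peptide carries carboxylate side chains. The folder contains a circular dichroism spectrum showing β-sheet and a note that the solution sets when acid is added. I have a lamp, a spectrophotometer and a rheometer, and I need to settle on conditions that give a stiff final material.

A rushed answer would take the acid-set gel as the best sample to irradiate. Removing charge strengthens assembly, but it can reduce polymerization, apparently because diacetylenes react only in a particular packing geometry. Neither the β-sheet spectrum nor the uncured stiffness tells me whether I have that geometry, so I must measure the reaction itself.

I will start at pH 7 in water without added salt. A runny solution is fine, since it may already hold long fibers, and it may only thicken under the lamp. I will prepare roughly 5 mM samples at pH 5, 7 and 9 and take spectra after exposures from 30 seconds to an hour. Absorbance integrated over 400 to 700 nm will rank them, and a high A640/A530 will indicate ordered blue polymer. Neither number is an absolute conversion. Then I will try finer pH steps around the winner and, if I can get them, variants with one more and one fewer charged residue.

For the composite, I will bring every component to the winning pH before mixing 50 mM amphiphile into 10% multiarm PEG. The cross-linker goes in last. I will try a positively charged one, because a charge opposite to that of the fibers can raise stiffness severalfold. Once the matrix sets, I will irradiate under mineral oil for as long as my slowest sample needs to reach a modulus plateau. I should allow about 45 minutes with an intense 365 nm lamp.

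My check will be the modulus before and after exposure, at 0.1% strain and 1 Hz, beside a nonpolymerizing control. I will remeasure under service conditions, since a day in buffered saline can remove most of the stiffness.

The support for pH 7 is narrow, and the packing explanation is inferred. A new sequence, salt or lamp means I screen again.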